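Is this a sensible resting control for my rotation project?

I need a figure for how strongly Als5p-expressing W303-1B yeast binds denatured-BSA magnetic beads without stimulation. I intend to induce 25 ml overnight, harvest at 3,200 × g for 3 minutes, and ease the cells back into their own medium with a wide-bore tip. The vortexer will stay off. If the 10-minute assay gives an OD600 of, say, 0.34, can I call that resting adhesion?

Best answer: No, that value would be too high. A single harvest like yours raises initial adhesion and aggregation of these cells about 1.7-fold, despite gentle resuspension and unchanged medium. Take the centrifuge out of the protocol and let the growth medium serve as your assay buffer.

Make your 25 ml with selective synthetic medium, the strain's supplements, 2% galactose and 50 mM MOPS at pH 5.5. Once the OD is at least 1.0, gently pipette 1 ml portions straight into assay tubes, with one bead for every ten cells. Give them 10 minutes at 170 rpm and 24°C. Pull the beads aside with a magnet, wash once in 500 µl TE, and shake gently for 20 minutes in 300 µl of 1 M NaOH. Take out the beads and read 200 µl at 600 nm.

Start a second flask tonight as well, assay both unspun in triplicate, and report that mean as resting adhesion.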